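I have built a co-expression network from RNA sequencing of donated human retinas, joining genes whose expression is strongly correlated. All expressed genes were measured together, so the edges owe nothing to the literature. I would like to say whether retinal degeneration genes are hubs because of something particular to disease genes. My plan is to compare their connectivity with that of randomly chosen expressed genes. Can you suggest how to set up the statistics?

Your controls need to do the same jobs as your disease genes. Retinal degeneration genes concentrate in processes such as phototransduction and cilium assembly, and genes in a shared programme are often co-expressed whether or not they cause disease. Measuring everything at once preserves that pattern.

Choose several dozen broad Gene Ontology process terms, leaving out electronic annotations and those inferred from interactions or expression. Keep annotated network genes, and form a pool without retinal or related disease genes.

Draw a set as large as your list, and score it by summing the squared differences from your list's term counts. Try replacing one random member with another pool gene, keeping the replacement only if the score falls. Separate quotas would fail because genes belong to several processes. Finish at zero or 100,000 tries, confirming a plateau, and generate 1,000 sets independently.

Report connectivity quartiles against matched and unmatched sets. Inspect overlap, since few non-disease phototransduction genes may be available. Experience with this approach comes from protein networks, so let your two comparisons show how much function matters here.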